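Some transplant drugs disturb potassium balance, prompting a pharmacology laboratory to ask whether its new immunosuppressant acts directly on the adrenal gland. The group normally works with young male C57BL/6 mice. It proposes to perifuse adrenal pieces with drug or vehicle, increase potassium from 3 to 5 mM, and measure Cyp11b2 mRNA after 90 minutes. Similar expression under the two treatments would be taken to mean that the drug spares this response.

The laboratory should switch to female donors for this assay. Male fragments are expected to remain at about 1.0-fold after this stimulus, so drug and vehicle could match simply because neither sample responded. The result would be false reassurance. Female fragments reach about twofold, which leaves room to see suppression. Experience with live mice gives no warning of this, since dietary potassium raises aldosterone in both sexes. Why isolated tissue differs is unknown.

Begin with approximately six females per treatment, at eight weeks of age. Replace their food overnight with a diet below 0.02% potassium. This probably reduces starting expression, although its separate contribution has not been established.

Dissect both adrenals free of fat and cut each into four. All pieces of one gland form the stimulated sample, and the opposite gland forms that mouse's control. Supply carbogen-gassed medium at 0.15 mL/min and 37°C. After 30 minutes of equilibration in 3 mM K+, introduce drug or vehicle for 60 minutes. Maintain that treatment while the stimulated sample receives 5 mM K+ for 90 minutes and the control remains at 3 mM. Treat an additional group with 10 nM tacrolimus, which should block the rise completely.

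After qPCR, calculate ΔCt = Ct(Cyp11b2) − Ct(reference) for every gland and ΔΔCt = ΔCt(stimulated) − ΔCt(control) for every mouse. Fold induction equals 2^(−ΔΔCt). Test the drug against vehicle using the ΔΔCt values.

A negative finding is meaningful only if vehicle-treated tissue responds, so first confirm a shift of about one cycle in a preliminary run. With that run's standard deviation s, roughly 16s²/d² animals per group give 80% power to detect d cycles. Should induction fail, review donor sex and feeding before adding potassium or time.

The case against males rests on little data and may not hold for other strains or stimuli. If they are essential, find conditions that induce their transcript first, include females as positive controls, and keep the analyses separate. The restriction should not be carried over to human tissue.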